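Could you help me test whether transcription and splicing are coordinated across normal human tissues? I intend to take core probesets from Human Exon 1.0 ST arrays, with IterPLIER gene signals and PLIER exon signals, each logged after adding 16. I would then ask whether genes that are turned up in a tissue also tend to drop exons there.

That pipeline would manufacture your result. It labels about 90% of significant exons skipped when their genes rise, and about 95% included when their genes fall. Stricter significance cutoffs leave this artifact intact.

Recompute genes and exons with RMA, without an offset. Correlate the splicing index (exon log2 change minus gene log2 change) with gene change, and tally calls separately for rising and falling genes. Look for a coefficient within about 0.1 of zero and fairly even tallies. Then base any claim of coordination on RMA candidates that you confirm by RT-PCR.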